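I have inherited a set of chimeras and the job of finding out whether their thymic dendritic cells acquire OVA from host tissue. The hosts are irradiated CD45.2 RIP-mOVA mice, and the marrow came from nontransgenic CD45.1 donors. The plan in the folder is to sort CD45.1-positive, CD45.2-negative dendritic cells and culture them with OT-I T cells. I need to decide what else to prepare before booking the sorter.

I should run the presentation assay on cleanly sorted donor cells with no added peptide. That means excluding doublets and epithelial cells and checking purity afterward. I will use dendritic cells from chimeras with nontransgenic hosts as negatives, pulse a separate aliquot with peptide as a positive, and compare OT-I activation at equal cell numbers.

Do I first need to establish which Ova strand these cells contain? In intact RIP-mOVA mice I would. Their dendritic cells are among several subsets positive by ordinary qPCR, unlike those of RIP-OVAhi mice, where only mature medullary epithelial cells score. That signal might be antisense RNA or real message, leaving it unclear who made the protein.

But my dendritic cells descend from nontransgenic marrow. They have no Ova gene to transcribe in either direction, so I can skip strand testing. If they stimulate OT-I cells above the control, I will conclude that they acquired antigen from the host. I will book the sorter as planned.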